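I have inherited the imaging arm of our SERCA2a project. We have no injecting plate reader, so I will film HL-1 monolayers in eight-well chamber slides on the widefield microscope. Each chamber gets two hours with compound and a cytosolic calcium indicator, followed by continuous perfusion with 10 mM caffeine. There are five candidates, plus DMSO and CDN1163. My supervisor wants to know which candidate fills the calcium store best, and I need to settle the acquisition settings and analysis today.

With caffeine continuously present, RyR2 stays open, so peak height reports the store while the falling phase mostly reports extrusion through the Na⁺/Ca²⁺ exchanger (NCX). SERCA activation alone should leave that fall about the same, and some activators do. CDN1163, however, can lengthen half-decay dose-dependently from a few seconds to most of a minute. That swells area and late fluorescence, and perhaps the peak too. Calling it 100% could shortchange my cleanest candidate.

1. I will put DMSO on every slide, film 10 s of baseline and take a frame at least every 2 s. A pilot at the top CDN1163 dose will set the movie length, probably two to three minutes. Caffeine must keep flowing, because SERCA contributes to decay after washout.
2. For each chamber, I will calculate ΔF = peak − baseline and report 100 × ΔF / mean DMSO ΔF from that slide.
3. I will measure every chamber's half-decay, from the peak until the signal reaches baseline + ΔF/2. If the movie ends first, I will record a lower bound.
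4. I will check that CDN1163 increases amplitude with dose, which tells me the cells respond.
5. I will plot amplitude and half-decay against dose and flag marked slowing as confounded. My provisional line is twice the DMSO half-decay. It is unvalidated, so I will revise it once I see how replicates vary.
6. I will rank by maximal amplitude and EC₅₀ using unflagged doses. Bell-shaped curves get their own listing, and curves without a plateau get no EC₅₀.
7. I will send hits for an NADH-coupled assay of thapsigargin-sensitive ATPase activity in cardiac microsomes, since reduced RyR2 leak could also increase loading. Potency and order may change there.

The evidence for slowing covers just one cell line, dye and incubation time, so my pilot must establish its size here. I cannot claim NCX inhibition without measuring the exchanger directly.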